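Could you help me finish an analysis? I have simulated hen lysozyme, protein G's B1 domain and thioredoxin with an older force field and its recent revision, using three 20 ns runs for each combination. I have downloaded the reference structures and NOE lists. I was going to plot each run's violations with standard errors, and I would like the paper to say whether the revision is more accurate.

Start by turning each triplicate into one ensemble, because separate scores penalize runs for sampling different parts of what NMR averages together.

For each restraint, obtain each run's distance as ⟨r^−p⟩^(−1/p), then calculate R = [(r1^−p + r2^−p + r3^−p)/3]^(−1/p). Your windows span a few tumbling times, so try both p = 3 and p = 6. Average max(0, R − bound) across the entire list, checking that pseudoatom corrections enter just once.

Before plotting, see whether the top violations converge on one residue. A misassigned aromatic ring could account for your whole difference. Apply any defensible reassignment to both versions and present the scores before and after.

Then spend your remaining computer time on more proteins, aiming for dozens. Replicate standard errors miss protein-to-protein variation, which may exceed the revision's effect. Include hydrogen bonds, J-couplings, surface areas and size-normalized RMSD to expose trade-offs.

Test each metric in a mixed-effects model with version fixed and protein random, nesting replicates for unpooled metrics. Recheck with each protein and run withheld. If you stop at three proteins, limit your claims to those three.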